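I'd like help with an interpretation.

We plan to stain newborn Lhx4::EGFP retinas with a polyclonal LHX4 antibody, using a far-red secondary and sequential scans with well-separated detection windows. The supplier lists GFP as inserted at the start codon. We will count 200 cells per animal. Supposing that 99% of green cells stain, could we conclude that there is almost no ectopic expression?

Most people would worry about bleed-through, but your separated channels and sequential scans address that. What matters more is whether both channels depend on the same molecule, because linked tests repeat each other's errors. Two antibodies can both miss a repeat protein in mouse sections, possibly because its shape conceals it from each.

Your error would be falsely positive. This GFP retains roughly 23 LHX4 residues that a polyclonal can recognise, so ectopic cells would supply their own confirmation.

You therefore can't conclude that yet, since staining a fusion says nothing about fidelity. Check for cytoplasmic signal absent from nontransgenic retina, sequence the junction, and test your antibody on cells expressing the fusion. If it binds, look for native Lhx4 RNA in the green cells, using in situ probes against sequence that the transgene transcript lacks.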